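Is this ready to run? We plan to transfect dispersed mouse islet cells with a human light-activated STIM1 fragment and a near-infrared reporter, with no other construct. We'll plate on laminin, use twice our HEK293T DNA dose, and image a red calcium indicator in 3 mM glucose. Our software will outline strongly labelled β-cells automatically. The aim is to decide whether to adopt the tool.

Two of your choices, the DNA dose and the outlining, favour high expression of something that only works by engaging a resident protein. Raising one member of such a pair doesn't raise the other, so the benefit can run out, and a surplus may even be harmful.

Your resident protein is Orai. If these cells have little relative to the actuator, the software could pick the poorest responders, and you would reject a tool that works in the cells it skipped.

This is a real problem in the HIT-T15 β-cell line, where more actuator gives less calcium response, in contrast to almost universal responses in HEK293T. Supplying matching Orai largely frees the response from expression level, so the proportions probably matter. It isn't established for primary β-cells, and the actuator alone works well in hippocampal neurons, so treat it as a possibility to test.

Make a few changes first. Add a lower DNA dose and an arm with actuator and human Orai1 on one transcript. Outline cells using the calcium indicator, so that barely positive cells are included, and retain those that don't respond. Plot the fractional rise at about 100 seconds against reporter brightness, and inspect resting calcium too, since a high baseline shrinks that fraction. If the actuator-only slope is negative, use lower expression, or adopt co-expression once you've confirmed that it rescues bright cells.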